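How can a scan show transplanted cells in a bone that they never entered? In PET tracking, cells carry a radioactive metal. Dying cells spill it, the blood carries it off, and bone retains it. Any persistent label with its own means of travel can imply a journey that never took place.

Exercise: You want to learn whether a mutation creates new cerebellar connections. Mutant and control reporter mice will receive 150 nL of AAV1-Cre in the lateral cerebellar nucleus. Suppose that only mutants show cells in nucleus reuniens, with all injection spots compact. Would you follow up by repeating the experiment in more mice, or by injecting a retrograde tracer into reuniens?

Solution: A route is again being inferred from an endpoint. The vector, like the metal, can move independently, and reuniens, like bone, might be marked by a second route. If vector spreads more readily in mutants, you would report rewiring that doesn't exist, and repetition would reproduce it.

Choose retrograde tracing, which should label lateral nucleus neurons if the connection is real. A compact spot can conceal direct infection of parabrachial neurons, probably reached along the superior cerebellar peduncle, and they project to reuniens and the amygdala. Also examine the whole ipsilateral parabrachial nucleus in the original brains, remove substantially infected animals, and report reuniens as unresolved meanwhile.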